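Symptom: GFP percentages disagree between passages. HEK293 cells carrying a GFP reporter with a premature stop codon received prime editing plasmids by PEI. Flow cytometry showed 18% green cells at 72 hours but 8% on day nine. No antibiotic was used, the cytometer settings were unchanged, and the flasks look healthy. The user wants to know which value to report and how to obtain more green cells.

**Probable cause:** This drop is expected even for a permanent, harmless correction. The most heavily transfected cells are thought to suffer the most toxicity and get outgrown. That explanation is unproven, so run the checks below before concluding that the edit is harmful.

**What to report:** Continue reading at three-day intervals until the value levels off. Give that value along with retention, the late fraction divided by the 72-hour fraction.

**Checks:** Sort green and dark cells and rest them until they grow normally. Set up equal mixtures of green with dark and green with parental cells. Ratios that hold for twelve days point to the transfection. To detect silencing, compare flasks with and without selection for a reporter-linked marker.

**Remedy:** Change to a milder reagent, which should shrink the loss without abolishing it. If necessary, move the guide and an editor-P2A-puromycin resistance cassette into piggyBac and maintain selection. Use the CAG promoter, because CMV can perform poorly once integrated, and keep a transient control.

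**If editing is still low after a week on puromycin:** Confirm that the editor is expressed before redesigning the guide.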